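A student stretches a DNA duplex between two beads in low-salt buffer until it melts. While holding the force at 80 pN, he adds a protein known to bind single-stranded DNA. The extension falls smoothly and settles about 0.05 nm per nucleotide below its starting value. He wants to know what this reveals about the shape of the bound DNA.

Question 1. How could the tether shorten without being bent or wrapped?

The peeled complement usually remains attached. If protein couples it to the loaded strand, each carries half the force and stretches less. This explanation requires one initially taut strand and one slack strand, so it does not apply to base-paired S-DNA.

Question 2. How much shortening would that produce?

Evaluate x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S) at the full and halved forces. Typical parameters are L = 0.565 nm/nt, p = 0.72 nm, S = 800 pN and kT = 4.11 pN·nm. The result is about 0.60 − 0.55 = 0.05 nm/nt. Coupling could explain everything he sees, although the match is only indirect evidence.

Question 3. What should he measure before describing a shape?

He needs a true single strand, made by attaching both beads to one strand and digesting the other. After checking its bare elasticity, he should repeat with force and buffer unchanged. If most shortening disappears despite high occupancy, it required the complement. Similar binding rates on both substrates would not validate the original amplitude. He should infer shape from the single strand over a range of forces.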